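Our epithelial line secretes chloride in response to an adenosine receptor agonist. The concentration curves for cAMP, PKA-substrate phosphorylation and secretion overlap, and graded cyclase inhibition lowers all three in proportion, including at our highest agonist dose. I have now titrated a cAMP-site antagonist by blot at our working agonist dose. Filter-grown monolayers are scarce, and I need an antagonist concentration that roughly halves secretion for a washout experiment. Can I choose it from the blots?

The usual first choice would be the concentration that halves the evoked phosphorylation, and here that is a sensible choice.

It goes wrong when a function has much more reserve than the blot. If secretion needed only a small, saturated PKA pool, an antagonist could remove a good share of total phosphorylation while secretion carried on. The warning signs would be secretion reaching its plateau well before the other readouts, or holding steady as cAMP synthesis fell. Your curves overlap, and reducing synthesis lowers secretion in step with phosphorylation even at the top dose. You have therefore already shown that there is little functional reserve.

For each antagonist concentration, divide the rise over basal by the rise without antagonist and subtract the result from one. Fit those values against log concentration and read off the point giving 0.5. Use that concentration on the filters with the same agonist dose and pretreatment time. Include your normal vehicle control, so that the recording before washout shows how much inhibition you achieved.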